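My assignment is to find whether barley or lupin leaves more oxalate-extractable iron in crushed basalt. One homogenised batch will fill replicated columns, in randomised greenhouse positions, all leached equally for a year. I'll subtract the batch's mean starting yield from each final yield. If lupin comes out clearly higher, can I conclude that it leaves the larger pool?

Uneven lighting is the obvious concern, but randomisation covers it. I'm also subtracting a reference with activity of its own, which can mask effects, as bare steel's antiviral action masks that of a coating.

Fresh basalt, even rinsed, can yield more to oxalate and acetate than basalt weathered for 20 months, probably through crushing damage that later wears off. My differences may well be negative, and won't measure secondary phases.

To mislead me here, though, the baseline would have to affect the gap between species. The same number comes off both, so it cancels, leaving a comparison of equally leached columns. I'll proceed as planned, and a clearly higher value will mean that lupin leaves more oxalate-extractable iron than barley.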